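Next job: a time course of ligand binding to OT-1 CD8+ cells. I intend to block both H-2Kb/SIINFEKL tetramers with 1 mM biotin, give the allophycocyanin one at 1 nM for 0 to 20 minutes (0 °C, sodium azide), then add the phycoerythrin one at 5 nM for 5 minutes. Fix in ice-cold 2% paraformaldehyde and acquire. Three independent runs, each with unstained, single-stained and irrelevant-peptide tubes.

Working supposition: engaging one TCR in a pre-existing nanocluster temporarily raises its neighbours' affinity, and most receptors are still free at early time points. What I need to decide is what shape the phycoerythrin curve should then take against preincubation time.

Let's put supply beside demand. If we assume a million cells in 100 µL, with roughly 30,000 TCRs each, we have 3 × 10¹⁰ receptors. The first tetramer supplies 6 × 10¹⁰ molecules and the second five times that, so the probe won't run out. With a rough association constant of 10⁴ to 10⁵ per molar per second, 1 nM ligand gives about 1 to 10% direct occupancy in 20 minutes, and somewhat more through multivalent binding. Five minutes at 5 nM is also subsaturating, so higher affinity can show up as more phycoerythrin signal.

Now we compare gain with loss. If priming doubled capture at a third of the free receptors while occupying 5% of the total, we would gain roughly 25%. Enhancement can therefore win early. Later, primed neighbours relax, fewer fresh clusters remain, and occupancy grows. Because engagement is staggered and the probe takes five minutes, we will see a broadened version of that transient.

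Could the first tetramer instead gather receptors into larger clusters and raise avidity? It can bridge immediate neighbours, but that uses up the receptors it binds. To mimic cooperativity, it would have to concentrate many free receptors within minutes. At 0 °C with azide, active transport is essentially stopped and diffusion is slowed, so that is unlikely to dominate. Internalisation is similarly suppressed, and the biotin prevents spare streptavidin sites from linking the two reagents.

We should therefore expect a hump: phycoerythrin rises above the zero-preincubation value over the early minutes, peaks, and then declines as priming fades and competition grows, while allophycocyanin keeps climbing. Independent receptors would give only a flat or falling curve. The supposition doesn't fix the peak time or whether the signal drops below baseline by 20 minutes, so we should sample the first ten minutes closely.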